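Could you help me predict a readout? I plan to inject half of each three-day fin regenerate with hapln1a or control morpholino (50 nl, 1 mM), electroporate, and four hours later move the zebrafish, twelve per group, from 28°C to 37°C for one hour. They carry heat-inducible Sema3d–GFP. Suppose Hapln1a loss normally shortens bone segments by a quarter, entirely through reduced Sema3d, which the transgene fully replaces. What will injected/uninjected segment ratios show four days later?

A morpholino blocks its target RNA by base pairing, and electroporation gets it into cells on the injected side, leaving the other half of the fin as an internal reference. The heat-inducible transgene works across the whole fish, so both halves receive Sema3d–GFP within a few hours of the pulse. Because that supply comes from a heat-shock promoter, it bypasses the normal control of sema3d expression. On your assumptions, the injected half will still lack Hapln1a but will have the downstream signal it needs to build segments of normal length.

Could the hour at 37°C mimic a rescue by itself? It would have to either change growth differently in the two halves or undo the knockdown. Both halves are warmed together, so any general change in growth largely cancels in the ratio, and the control morpholino fish get the same pulse. It is also just one hour out of roughly 96. As for the knockdown, morpholinos resist nucleases, are chemically stable at far higher temperatures, and work routinely in mammalian cells at 37°C. Yours will have been inside the cells for four hours before warming begins. Neither route is a plausible way to erase a 25% deficit.

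You should therefore see injected/uninjected segment ratios close to 1.0 in both groups. The control morpholino fish will sit near 1.0 because their two halves are effectively equivalent. The hapln1a morpholino fish will also sit near 1.0, compared with the roughly 0.75 they would give without induced Sema3d. For example, if uninjected segments measured 200 µm, injected ones would also be about 200 µm, where unrescued knockdown would leave them at 150 µm. Individual fish will scatter around those values, but the means of your two groups of twelve should be similar.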